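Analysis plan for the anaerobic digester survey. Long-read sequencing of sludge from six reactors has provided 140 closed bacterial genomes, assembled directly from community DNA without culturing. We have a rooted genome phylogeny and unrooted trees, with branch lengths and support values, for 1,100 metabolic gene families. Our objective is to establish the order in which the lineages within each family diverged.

A single pass of default reconciliation would risk presenting recent offshoots as the earliest lineages. Heavy horizontal transfer displaces parsimony roots toward the tips, and gene tree error adds further inaccuracy. Both apply whether genomes come from cultures or community DNA. We will therefore choose the rooting method separately for each family.

1. All trees will receive a minimal ancestor deviation (MAD) root. This minimizes the root mean square, over leaf pairs i and j, of 2d(a,i)/d(i,j) − 1. Here d denotes path length and a denotes the pair's ancestor under the proposed root.

2. We will reconcile the rooted trees with the genome phylogeny and record transfers divided by leaves.

3. Families exceeding roughly 0.05 will retain MAD roots, since even tuned reconciliation falls behind as transfer and error increase. Nearly error-free trees will have a cutoff of 0.1. Inferred counts vary with costs and tree error, so borderline families will be reported both ways.

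4. The remaining families will be rerooted by duplication-transfer-loss parsimony, with loss set to 1, duplication to 2 and transfer to 5 instead of 3. Frequent exchange in sludge is no reason to lower the penalty, as the higher value improves rooting under those conditions too.

5. For broadly distributed families, we will calculate root balance as the number of leaves on the smaller side divided by that on the larger. Values should resemble the genome phylogeny's balance if transfer across its basal split is rare. This check is indirect. A reconciliation score slightly above the minimum will not disqualify a MAD root.

Families with pronounced departures from a molecular clock will be marked as uncertain. MAD's reliability when transfer itself changes substitution rates is not established, so we will inspect transferred lineages for unusually long branches. The chosen costs are justified for root placement only, and their benefit is untested with dated reconciliation or previously corrected gene trees.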